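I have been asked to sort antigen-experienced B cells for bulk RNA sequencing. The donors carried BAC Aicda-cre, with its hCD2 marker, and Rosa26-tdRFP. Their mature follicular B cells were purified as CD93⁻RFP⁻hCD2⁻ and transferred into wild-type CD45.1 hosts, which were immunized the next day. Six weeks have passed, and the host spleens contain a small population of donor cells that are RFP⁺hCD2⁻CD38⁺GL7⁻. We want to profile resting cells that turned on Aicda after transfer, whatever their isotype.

Can I trust the red label here? In intact mice of this strain, developing B cells can trigger Cre and stay labeled as naive cells. Labs differ on how much, so there I would check transitional cells and demand separate evidence of memory.

But these cells went in already mature and RFP-negative, and the hosts cannot make labeled cells. The label was therefore acquired after development had ended. I will sort live donor B cells that are RFP⁺hCD2⁻CD38⁺GL7⁻ as planned, keeping the IgM⁺ cells along with the switched ones.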